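On a blot of HIV envelope protein, antibodies to the gp41 subunit can give a dark band for the free subunit, yet none for the probable precursor containing it. Nobody knows why, but the precursor then gets mistaken for another protein.

In plant anthers, phloroglucinol stains mainly one residue of the wall polymer lignin. Anthers that retain lignin can stay pale, probably because its composition has changed. Both reagents see some forms of their target, and are read as seeing all.

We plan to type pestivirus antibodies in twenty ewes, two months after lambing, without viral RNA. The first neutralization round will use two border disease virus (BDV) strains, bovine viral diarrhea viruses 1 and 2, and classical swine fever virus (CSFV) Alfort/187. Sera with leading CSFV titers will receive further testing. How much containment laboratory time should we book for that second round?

Entry to the second round depends on a single detector, and whatever variant it misses will be filed under another name. Like the gp41 antibodies, Alfort/187 can pass its controls and still overlook a related target. Limited evidence shows that sheep infected with a CSFV-related ovine pestivirus generally neutralize this genotype 1 strain less well than BDV, while neutralizing genotype 2 strongly. Their low titer would mislead as a pale anther does. They would probably be typed as BDV, and the second round would never happen.

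Book the time for the first round instead, because one strain cannot represent CSFV. Include two genotype 2 strains, such as Diepholz and Catalonia01, and ideally the ovine virus. Allow for endpoints around 30,000. Take each species' highest titer, require a fourfold lead with agreement across ewes, and refer any CSFV lead to the veterinary authority.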